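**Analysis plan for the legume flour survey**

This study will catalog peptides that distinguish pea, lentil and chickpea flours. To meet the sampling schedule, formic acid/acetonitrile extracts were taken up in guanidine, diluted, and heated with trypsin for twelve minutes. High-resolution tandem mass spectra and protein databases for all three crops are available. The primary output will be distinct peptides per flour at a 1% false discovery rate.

We will provisionally permit five missed cleavages, since brief digestion may leave abundant long peptides that a two-site search would neither score nor reveal. Masses of all fragmented precursors, calculated as M = z × (m/z − 1.0073), will guide the size bounds, initially 6,000 Da, with length and charge ranges widened accordingly. Representative files will be searched at limits of two through five, and beyond if counts still increase, with other parameters unchanged. The lowest near-plateau limit will apply throughout. Peptide yield may double or better, but this remains unverified for flour.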